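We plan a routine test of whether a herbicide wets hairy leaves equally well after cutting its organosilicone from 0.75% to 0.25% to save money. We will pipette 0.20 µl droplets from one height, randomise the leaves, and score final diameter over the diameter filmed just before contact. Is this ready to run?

Your score has a divisor that the recipe itself could change, and a shrinking divisor can conceal a real loss. Urine analysts meet this when they divide by overall solute concentration: after heavy drinking, a signal that stays constant appears to rise.

Your divisor is the filmed droplet. Pipetted surfactant droplets can enclose air, and weaker mixtures do so less often. The cheap recipe may thus look smaller in flight and score as well or better while wetting less leaf, so you could approve it wrongly.

Change the endpoint before running. Keep the equal volumes, and compare wetted areas from above at one time after settling. Check the pre-impact frames for bubbles, and repeat the comparison on bubble-free droplets. If your report needs a ratio, use √(4A/π) divided by 0.726 mm, where A is the area and 0.726 mm is the diameter of 0.20 µl of liquid.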